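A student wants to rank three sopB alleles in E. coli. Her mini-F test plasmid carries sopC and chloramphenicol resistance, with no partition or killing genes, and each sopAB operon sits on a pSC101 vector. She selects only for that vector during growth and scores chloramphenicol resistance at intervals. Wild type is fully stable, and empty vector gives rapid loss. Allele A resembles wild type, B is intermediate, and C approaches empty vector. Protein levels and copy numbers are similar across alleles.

**1. How do these retention data arise?**

Whenever a daughter cell receives no test plasmid, it founds a chloramphenicol-sensitive lineage. Poorer partition makes this happen more often, so the resistant fraction F falls faster. Over n generations, the loss per generation is L = 1 − (Fₙ/F₀)^(1/n).

**2. Does the stability of A call for a different construct?**

No. Near-normal stability can mislead when partition genes are expressed beside their centromere, even from a constitutive promoter. The remedy then is to supply them from a separate low-copy plasmid. Her operons already sit on pSC101, apart from sopC, and her controls show a working assay window. She can accept that A has no detectable defect under these conditions.

**3. How should she finish the analysis?**

She should calculate L as usual, using early samples for C, and divide each value by the wild-type rate. She then ranks A as most functional, followed by B and C, and shows the empty-vector rate as the ceiling. These rates describe her assay and do not estimate natural F loss.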